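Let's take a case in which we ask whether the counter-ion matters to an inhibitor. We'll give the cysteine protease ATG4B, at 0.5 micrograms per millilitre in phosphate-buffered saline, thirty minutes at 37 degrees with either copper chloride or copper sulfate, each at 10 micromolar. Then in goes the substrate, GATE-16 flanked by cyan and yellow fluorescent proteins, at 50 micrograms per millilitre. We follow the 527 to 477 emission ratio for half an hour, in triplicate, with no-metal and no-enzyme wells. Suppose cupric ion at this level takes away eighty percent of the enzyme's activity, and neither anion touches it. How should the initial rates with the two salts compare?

We expect the two salts to give the same initial rate, about twenty percent of that in the no-metal wells. Each formula unit supplies one cupric ion, so both reactions receive 10 micromolar copper. The chloride salt adds 20 micromolar chloride to a buffer that already holds roughly 140 millimolar, and the other adds just 10 micromolar sulfate. Once diluted, the copper meets the same phosphate, pH and protein whichever bottle it came from. As the substrate is cut and its fluorescent proteins separate, the 527 to 477 ratio should fall about a fifth as fast with either salt as without metal.

We might wonder whether copper also acts on the reporter. The substrate is roughly 70 kilodaltons, which puts it near 0.7 micromolar, so there is enough metal to bind it. Copper can quench fluorescent proteins, and if it also made GATE-16 harder to cut, we would see a slow reaction and blame the enzyme.

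For that to upset our comparison, however, it would have to happen more with one salt than with the other. Both sets of wells contain the same reporter and the same amount of the same ion, and micromolar sulfate is far too weak a ligand to change how much copper is available. Any effect on the reporter would therefore shift both rates together. It would matter if we were trying to prove where copper acts, but here we have taken the eighty percent loss of enzyme activity as given and are asking only about the anion.

The first reading holds. Copper chloride and copper sulfate should give initial rates that agree within the scatter of the triplicates, each about fivefold below the uninhibited rate, and we would conclude that the counter-ion makes no difference.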